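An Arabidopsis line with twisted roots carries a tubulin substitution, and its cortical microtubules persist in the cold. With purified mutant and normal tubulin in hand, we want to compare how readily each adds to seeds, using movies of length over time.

Cold persistence suggests easier assembly, including in solution, which can spoil measurements at normal concentrations. Hence, first dilute pure mutant far below the normal range.

Addition contributes kC at concentration C and loss subtracts b, giving speed v = kC − b. Since k is independent of C, fitted slopes are comparable across nonoverlapping ranges.

If all dilutions fail, compare a 1:1 blend with normal tubulin at equal C. For normal tubulin's observed growth threshold T, choose C/2 < T < C, so that growth requires mutant participation. Blending is barely tested, so verify that normal tubulin fails at C/2.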